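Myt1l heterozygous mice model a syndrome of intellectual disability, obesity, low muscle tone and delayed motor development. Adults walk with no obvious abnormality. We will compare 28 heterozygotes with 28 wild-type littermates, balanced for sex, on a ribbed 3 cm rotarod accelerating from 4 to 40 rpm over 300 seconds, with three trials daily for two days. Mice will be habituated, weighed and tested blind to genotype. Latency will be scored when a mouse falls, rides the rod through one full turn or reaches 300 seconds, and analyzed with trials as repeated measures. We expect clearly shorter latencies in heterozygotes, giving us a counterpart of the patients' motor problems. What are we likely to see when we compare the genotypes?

With 28 per group, you have about 80% power for a difference of three quarters of a standard deviation, so a large deficit should show. Littermates, sex balance and blinding cover the obvious biases. The 300-second ceiling could compress things, though most mice should come off before 40 rpm, especially early on.

So what would make a heterozygote come off sooner? The rod mainly asks a mouse to keep adjusting its steps as the speed rises. Delayed motor development needn't leave an adult unable to do that, and these adults walk normally to the eye. That doesn't exclude a subtle problem, but it gives us little reason to expect a large one.

Low tone seems a better candidate, but think about where it would count. The ribs give good footing, so stepping takes little grip. Strength matters most when a mouse stops keeping up and hangs on. A strong wild type might ride around where a weak heterozygote drops, yet you stop the clock at one full turn. At 20 rpm that takes three seconds, so the two get almost the same score. It's a sensible rule for measuring coordination, but it removes much of the advantage that stronger animals would have had.

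Then there's weight. Heavier mice tend to fall earlier, so if your heterozygotes are heavier at this age, they could score somewhat lower with perfectly good coordination. You'll have the weights to examine that. And six trials will sharpen the estimate and show learning, but they won't make the task more sensitive to tone.

I'd therefore expect both genotypes to improve across trials, with largely overlapping latencies and little or no genotype difference. Any small deficit needs reading against body weight within each sex, and a null wouldn't show that motor function is normal. I'd run the rotarod as a test of adult coordination and add grip strength as the closer, though imperfect, counterpart of the patients' low tone.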